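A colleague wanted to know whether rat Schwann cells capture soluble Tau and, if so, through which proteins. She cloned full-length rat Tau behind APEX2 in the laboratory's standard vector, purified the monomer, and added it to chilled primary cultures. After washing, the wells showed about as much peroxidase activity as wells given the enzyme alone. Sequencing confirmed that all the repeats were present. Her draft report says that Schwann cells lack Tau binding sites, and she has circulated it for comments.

The conclusion is premature because the probe may be unable to bind any cell. A bulky enzyme on Tau's N-terminus can abolish surface binding while leaving the heparin-binding repeats intact. The apparent cause is masking of a membrane-binding region at that end. The resulting background signal looks just like a missing receptor, and neither extra protein nor a longer linker is a reliable cure. The work should be repeated as follows.

1. Review the known binding roles of both ends of rat Tau, and build a C-terminal APEX2 fusion as the preferred probe. This change matters most.
2. Purify both fusions and free APEX2.
3. Spare the primary cultures by starting with a neuroblastoma line. Add each protein at matched concentrations, such as 25, 75, 200 and 600 nM, for 30 minutes at 4 °C in serum-free medium. Wash with cold buffer.
4. Immunoblot the bound material together with the inputs. If peroxidase activity remains the readout, divide by each preparation's specific activity so that a weak enzyme does not pass for a weak binder.
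5. Compute net binding at each dose as fusion signal minus free APEX2 signal, and select the orientation that rises. A single flat curve points to tag interference. Two flat curves call for a test with untagged Tau.
6. Return to Schwann cells with the successful fusion and measure binding again. If it binds, label with biotin-phenol and peroxide and identify proteins enriched over free APEX2.
7. Check candidates by co-immunoprecipitation with Tau lacking the enzyme, binding to purified ectodomains, and knockdown followed by an uptake assay. Test heparan sulfate dependence as well, since it varies among cell types.

The evidence for this orientation effect covers only one tag, full-length monomer and one cell line, and masking is an inference. Her own comparison will show whether it holds for this rat construct.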